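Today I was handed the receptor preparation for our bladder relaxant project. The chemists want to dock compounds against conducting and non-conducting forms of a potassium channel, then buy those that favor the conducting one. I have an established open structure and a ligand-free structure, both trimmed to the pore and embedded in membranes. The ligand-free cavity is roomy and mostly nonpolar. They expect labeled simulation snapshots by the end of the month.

Every purchase depends on my labels. I would normally pin the backbone, but that could make a closed pore conduct by blocking the slight helix movement that dries it. Letting only side chains move won't fix that.

So I'll fill both cavities under restraints, then free the proteins completely for 200 ns or more at zero voltage, until water counts and helix distances settle. Unrestrained voltage runs come next. I'll write "non-conducting" only if water and current both drop far below the open form's, and I'll keep relaxed snapshots separate from deposited coordinates.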